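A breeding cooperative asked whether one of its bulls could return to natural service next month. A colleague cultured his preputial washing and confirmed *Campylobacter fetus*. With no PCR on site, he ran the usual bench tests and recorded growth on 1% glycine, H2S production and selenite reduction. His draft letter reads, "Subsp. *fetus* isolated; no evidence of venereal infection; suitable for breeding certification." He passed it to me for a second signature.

I cannot countersign, because the clearance rests on a plate that both subspecies can grow on. Subsp. *venerealis* may tolerate glycine up to 1.1%, and its biovar intermedius is also positive for H2S and selenite. This bull could be carrying notifiable genital campylobacteriosis.

Keep him out of service and amend the finding to "*C. fetus*, subspecies undetermined; *venerealis* not excluded." Since certification is at stake, send the isolate for genetic typing whatever further plates show.

For an interim answer, make agar with 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, based on the volume after blood is added. Inoculate pairs of plates at McFarland 1 and read them after about three days of microaerobic incubation at 36–37°C. Support for the cutoff is thin, so include genotyped *fetus*, classical *venerealis* and intermedius strains. Each must grow at zero, with *fetus* alone growing beyond 1.1%.

Only clear growth beyond 1.1% would make this isolate presumptive *fetus*. A ceiling of 1.0 or 1.1% would make it presumptive intermedius. The certificate waits for the genetic result.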